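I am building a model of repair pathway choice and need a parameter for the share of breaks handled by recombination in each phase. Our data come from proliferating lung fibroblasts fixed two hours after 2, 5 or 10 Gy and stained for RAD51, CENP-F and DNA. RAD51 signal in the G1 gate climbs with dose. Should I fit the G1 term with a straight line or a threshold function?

Ordinarily one would subtract background and fit the gated values, but that assigns every cell's damage to the phase in which it was fixed. Cells hit in G2 or mitosis can divide within two hours, even after 10 Gy, each placing two damaged daughters in your G1 gate. Their signal can also rise with dose, so either curve might describe inherited damage.

Collect the input again with division prevented. At every dose, including zero, pair vehicle with 50 ng/mL nocodazole, applied from an hour before irradiation through fixation. Confirm that anaphases and telophases are absent and that S/G2 foci still form. Calibrate the CENP-F cutoff against EdU to remove early S cells, and drop mitotic and 4N cells. Measure about 200 G1 nuclei per condition in three experiments.

Fit this quantity: G1 response = irradiated with nocodazole − sham with nocodazole.

If it is indistinguishable from zero, these data do not justify a G1 term. If it remains, model it as RAD51 recruitment, since foci do not establish that recombination was completed.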